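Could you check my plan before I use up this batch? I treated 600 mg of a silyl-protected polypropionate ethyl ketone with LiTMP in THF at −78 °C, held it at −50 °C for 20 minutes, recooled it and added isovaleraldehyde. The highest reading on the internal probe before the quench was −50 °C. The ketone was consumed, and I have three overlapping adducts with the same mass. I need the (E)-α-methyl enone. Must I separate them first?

You can pool them. The time to worry about such a mixture is when the lithium enolate of a complex ethyl ketone has warmed above −30 °C before meeting the aldehyde. That can leave about a quarter of the eventual enone as Z, possibly by changing which aldol diastereomers form. Your probe never read above −50 °C, so that cause is absent and you can expect high E selectivity from the ordinary procedure.

Treat the combined adducts in THF with 4 equivalents of acetic anhydride and 5 equivalents of DMAP for 30 minutes at 0 °C. Quench with pH 7 buffer and purify the acetates. Stir them overnight at room temperature with 35 equivalents of DBU in THF, then use the same quench and purify again. A reasonable expectation is 60–65% from the ketone.

Characterize the product as you normally would. Look for the E β-vinyl proton near δ 6.6 in the crude spectrum, and confirm the assignment by an NOE between the α-methyl and γ-protons.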